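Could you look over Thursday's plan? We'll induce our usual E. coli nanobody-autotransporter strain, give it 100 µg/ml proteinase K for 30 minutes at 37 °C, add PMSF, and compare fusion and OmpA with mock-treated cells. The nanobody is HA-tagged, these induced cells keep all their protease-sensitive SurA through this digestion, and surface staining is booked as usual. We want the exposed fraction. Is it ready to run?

Yes, though it resembles a plan that goes wrong. Whenever disappearance is the readout, a treatment that strays can remove vulnerable material while a tougher control looks fine. Some fusions let protease into the periplasm, where it can take nearly half of a soluble protein and leave about 90% of OmpA. A halved fusion band then needn't mean any display.

That requires the enzyme to get inside. Your SurA is soluble, periplasmic and digestible, and it survives in these very cells under this treatment, so leakage matters little. Run the digestion as written, divide the treated fusion signal by the mock signal, and take the missing share as your estimate of exposure. Keep your usual staining appointment.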